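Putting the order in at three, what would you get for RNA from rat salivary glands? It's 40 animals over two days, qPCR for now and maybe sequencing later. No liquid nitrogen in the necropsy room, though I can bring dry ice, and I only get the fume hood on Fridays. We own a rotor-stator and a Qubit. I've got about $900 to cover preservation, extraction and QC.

I'd order a 50-prep Zymo Direct-zol RNA Miniprep kit and TRI Reagent, freeze the glands on dry ice, and extract on Fridays. Phenol lysis copes well with RNase-rich salivary tissue, and the RNA will suit sequencing. Check these rough prices against your account.

1. Allow $280 for the kit, which includes DNase and leaves ten spare columns at one sample per rat.
2. Get 100 ml of TRI Reagent for about $180.
3. Add a 100-assay Qubit RNA Broad Range kit and tubes for about $140.
4. Set aside $100 for tubes, ethanol and dry ice.
5. Keep $200 for core facility TapeStation runs on about twelve samples spanning both days and all groups. Skip Qubit IQ, which can miss degradation.

At necropsy, take the glands first, remove the adjacent lymph nodes and sample the same gland each time, remembering that the sublingual is attached to the submandibular. Freeze two or three 20 to 30 mg pieces per rat within a few minutes, in labelled tubes already buried in dry ice, then store at minus 80°C. Cutting to size now saves a damaging thaw later.

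In the hood, drop each frozen piece into 1 ml of TRI Reagent and homogenize immediately for 30 to 45 seconds, cleaning the probe between samples. Spin out debris, mix the supernatant with an equal volume of ethanol, and follow the kit through DNase treatment, eluting in 50 µl. Mix treatment groups across batches, and check that your first few reach RINe 7 before extracting the rest.

If Fridays are too restrictive, RNeasy Plus Mini works at the bench with DTT replacing mercaptoethanol, for roughly $500 in place of the first two items. If you lack minus 80°C space, add RNAlater, soak finely cut tissue in ten volumes overnight at 4°C, and store at minus 20°C.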